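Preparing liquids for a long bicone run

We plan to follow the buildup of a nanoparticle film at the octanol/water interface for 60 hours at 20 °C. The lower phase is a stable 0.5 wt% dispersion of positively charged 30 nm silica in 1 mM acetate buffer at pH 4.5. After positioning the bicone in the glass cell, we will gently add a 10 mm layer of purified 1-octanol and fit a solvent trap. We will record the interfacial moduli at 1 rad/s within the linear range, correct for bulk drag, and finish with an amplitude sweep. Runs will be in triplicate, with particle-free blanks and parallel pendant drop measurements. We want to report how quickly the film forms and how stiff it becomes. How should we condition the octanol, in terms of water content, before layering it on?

Octanol dissolves nearly 5% water by weight, so a dry 10 mm layer could absorb about 0.4 mm of your lower phase. Water diffuses several millimetres through octanol in 60 hours, so much of that uptake would coincide with film growth. It could lower the interface relative to the bicone edge and concentrate silica beneath it, distorting both the rate and the stiffness. The solvent trap cannot prevent this, particle-free blanks would miss the concentration effect, and pendant drops could share the artefact.

That argues for saturation, but the customary shake with pure water on the bench is only sufficient if water is all that crosses the interface and the bench matches the cell temperature. At pH 4.5, roughly two thirds of your acetate is neutral acetic acid, which partitions appreciably into octanol. With comparable phase volumes, I would expect its loss to raise the pH by around 0.2 units. Your particles may tolerate that, but stability in bulk does not show that their adsorption is unaffected. Meanwhile, octanol saturated in a warmer room may shed water droplets at 20 °C, and these could settle onto the film.

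Transfer in the other direction is too small to move the interface noticeably, since water dissolves only about 0.05% octanol. The liquid next to the interface should also saturate quickly, so I see little reason to shake the dispersion itself with octanol and risk losing particles to an emulsion. Evaporation and bulk drag are already covered by your plan.

I would therefore use octanol saturated against your particle-free acetate buffer at 20 °C. Stir it gently with a generous excess for a day, renewing the buffer once, and let it separate until completely clear. Draw off the upper phase without disturbing the boundary, keep it sealed at 20 °C, and use that batch for the runs, blanks and pendant drops. I am confident this removes the main source of solvent-driven drift, although the film may form more slowly than it would under dry octanol.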